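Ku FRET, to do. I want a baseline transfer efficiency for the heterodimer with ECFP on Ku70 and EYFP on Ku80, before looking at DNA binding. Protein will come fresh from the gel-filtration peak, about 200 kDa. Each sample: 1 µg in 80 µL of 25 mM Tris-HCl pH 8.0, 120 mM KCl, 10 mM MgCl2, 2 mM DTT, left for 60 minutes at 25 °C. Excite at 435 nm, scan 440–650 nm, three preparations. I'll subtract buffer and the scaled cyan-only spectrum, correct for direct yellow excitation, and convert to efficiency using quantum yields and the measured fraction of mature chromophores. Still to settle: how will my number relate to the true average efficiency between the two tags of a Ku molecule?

The first consideration is whether transfer between different heterodimers adds to the signal. One microgram of a 200 kDa complex in 80 µL is about 60 nM, which puts molecules roughly 300 nm apart. The Förster distance for this pair is about 5 nm, and a protein diffuses only around a nanometre during the donor's excited lifetime. Random encounters would need concentrations thousands of times higher to matter. Aggregation could bring tags together, but it would have to involve a substantial fraction of the protein. That is unlikely for fresh material of the expected heterodimer size, kept dilute for an hour with salt and DTT and without added DNA. The tags' own tendency to dimerise, at roughly 100 µM, is too weak to join separate complexes here.

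Dissociation would lower the reading, but Ku70 and Ku80 are extensively intertwined and should remain paired at this concentration.

EYFP is also sensitive to chloride, which totals roughly 150 mM here. Chloride favours the protonated, dark chromophore, but at pH 8.0 this should affect only around a tenth of acceptors or fewer. Any resulting underestimate would be a similarly small fraction of the efficiency, and measuring the functional chromophore fraction in the assay buffer would account for it.

With donor bleed-through, direct excitation and maturation corrected, the number should closely match the true average efficiency between the two tags within one Ku heterodimer, to within ordinary calibration error. It is a sound baseline for the DNA-binding measurements.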